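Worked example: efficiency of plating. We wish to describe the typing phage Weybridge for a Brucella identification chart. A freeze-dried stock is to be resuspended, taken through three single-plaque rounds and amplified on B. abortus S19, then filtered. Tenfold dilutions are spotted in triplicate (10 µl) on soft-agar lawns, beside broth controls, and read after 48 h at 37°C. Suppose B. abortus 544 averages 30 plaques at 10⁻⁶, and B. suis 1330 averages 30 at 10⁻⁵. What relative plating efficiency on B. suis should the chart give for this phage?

Relative plating efficiency is the titre of a lysate on the test strain divided by its titre on the reference strain. On B. abortus 544, 30 plaques from 0.01 ml at 10⁻⁶ correspond to 3 × 10⁹ PFU/ml. On B. suis 1330, 30 plaques at 10⁻⁵ correspond to 3 × 10⁸ PFU/ml.

One consideration is whether growth on S19 has altered the phage. Host modification or selection of a variant could favour B. abortus, but it would have to shift plating tenfold to account for the whole difference. These smooth Brucella strains are very closely related and have similar surface antigens, and nothing given points to a restriction barrier between them. Three plaque purifications on a permissive host will also usually retain the majority type. A shift is not strictly excluded, but it warrants naming the propagation host rather than adjusting the result.

Killing without replication could also make a strain appear susceptible. That requires concentrated phage and produces uniform clearing, whereas discrete plaques at 10⁻⁵ require repeated productive infection. It therefore does not explain these counts.

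The chart should give a relative plating efficiency of about 0.1, or 10%, on B. suis 1330, with B. abortus 544 set to 1 and the stock identified as Weybridge propagated on S19. B. suis 1330 should be entered as a productive host.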